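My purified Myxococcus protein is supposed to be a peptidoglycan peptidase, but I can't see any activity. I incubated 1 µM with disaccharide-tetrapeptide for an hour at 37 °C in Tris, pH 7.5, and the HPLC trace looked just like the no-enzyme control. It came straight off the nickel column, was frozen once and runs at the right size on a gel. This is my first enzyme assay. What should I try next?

I'd try a different substrate first. Many peptidoglycan peptidases cut crosslinks or need polymeric wall, so they would leave your monomer untouched. A D,D-carboxypeptidase would too, because it needs a pentapeptide. Check the family and catalytic residues with InterPro, then test both intact sacculi and a muramidase digest, which offers monomers and dimers together. E. coli material is a good start, though a carboxypeptidase test needs a pentapeptide-rich preparation, such as one from a dacA mutant.

The next suspect is the reaction conditions. Desalt the protein into 25 mM HEPES, pH 7.5, with 150 mM NaCl, since imidazole and leached nickel can inhibit. Set up 50 µL reactions with 2 to 5 µM enzyme at 30 °C, which suits Myxococcus better, and sample at one hour and overnight. Compare pH 5.5, 7.5 and 8.5 in suitable buffers. For a predicted metallopeptidase, such as an M23, try 10 to 50 µM zinc chloride and avoid EDTA. For a cysteine enzyme, such as an NlpC/P60, add 1 mM DTT.

Include a no-enzyme control and, if you can borrow one, a known enzyme such as MepM for dimers or LdcA for tetrapeptide monomers. Stop reactions by boiling for five minutes and spin them down. Digest the sacculi reactions with mutanolysin afterward, then reduce and run everything as usual. Look for shrinking substrate peaks as well as new ones, because small released peptides can hide in the solvent front.

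If all of that is negative, question the protein, since the right size on a gel doesn't show that it's folded. Use a fresh, unfrozen preparation and check for aggregation by size exclusion. Make sure the construct lacks the signal peptide, and inspect an AlphaFold model for a segment blocking the active site. These enzymes are often autoinhibited or need a partner, so the catalytic domain alone may work better. Once you see activity, confirm that a catalytic-site mutant loses it, which rules out a contaminating E. coli enzyme.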